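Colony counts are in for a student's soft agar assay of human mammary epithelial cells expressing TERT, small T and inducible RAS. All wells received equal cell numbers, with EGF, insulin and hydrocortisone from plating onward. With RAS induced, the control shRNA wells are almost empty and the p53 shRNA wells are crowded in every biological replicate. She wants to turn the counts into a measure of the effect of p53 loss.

Each count equals cells seeded times the fraction that form colonies, so the knockdown effect is the difference between two fractions. If continuous supplements let p53-intact cells grow, the control fraction approaches the knockdown fraction and that difference shrinks. Withholding EGF, insulin and hydrocortisone for the first three days, with RAS induced, serves to lower the control fraction.

Here that fraction is already near zero, so withdrawal is unnecessary. She should keep her protocol, divide colonies by cells seeded, and report the difference between lines with its uncertainty across biological replicates.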